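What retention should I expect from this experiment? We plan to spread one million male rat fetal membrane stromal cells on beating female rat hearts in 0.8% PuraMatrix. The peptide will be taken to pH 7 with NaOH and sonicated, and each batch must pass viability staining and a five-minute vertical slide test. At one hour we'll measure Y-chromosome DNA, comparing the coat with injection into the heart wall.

Your forecast depends on a carrier that is assembled and disrupted before use, then approved under conditions much milder than those it will face. A repair can restore the properties being tested while leaving another one broken. In particular, a material that has already set probably can't regain cohesion just by being dispersed and spread.

In your plan, NaOH creates compact aggregates, the suspected reason that neutralized PuraMatrix kills more cells. Sonication removes the viability problem, and the milky suspension passes the slide test, so both of your checks should look reassuring. On a beating heart, though, it almost entirely disappears within the hour. Expect very little donor DNA, quite possibly less than the third or so that injection retains. You would conclude that coating is the inferior route.

Omit the NaOH and you can expect nearly all the donor DNA to remain. Although the mixture is then at pH 4–5, viability stays comparable to saline for an hour. Thin the 2.5% stock by sonication, and bring 26 µL to 40 µL with concentrated sucrose, aiming for about 10% sucrose. Suspend the cells in 40 µL Hanks' solution, whose salt starts a gradual gelation. Combine the two only when the heart is exposed, and spread the mixture drop by drop within twenty minutes.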